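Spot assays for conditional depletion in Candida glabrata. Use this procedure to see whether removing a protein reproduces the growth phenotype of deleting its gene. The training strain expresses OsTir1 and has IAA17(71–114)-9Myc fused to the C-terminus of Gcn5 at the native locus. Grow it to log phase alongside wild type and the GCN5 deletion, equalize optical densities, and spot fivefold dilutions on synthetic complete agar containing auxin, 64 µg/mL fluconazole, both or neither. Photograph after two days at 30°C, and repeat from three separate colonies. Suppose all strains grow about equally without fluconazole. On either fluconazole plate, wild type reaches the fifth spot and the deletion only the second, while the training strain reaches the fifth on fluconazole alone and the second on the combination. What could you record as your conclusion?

I'll start with the size of the effect. The second and fifth spots are three fivefold steps apart, so the deletion shows roughly a 125-fold shift in the last dilution that grows on fluconazole. The training strain shows the same shift, but only when auxin is present.

My first worry would be that the degron and nine Myc copies impair Gcn5, or that OsTir1 degrades it without auxin. To explain the result, either would have to make the strain sensitive on fluconazole alone. Yet there it reaches the fifth spot, just like wild type. A slight loss of function could go unseen at this drug concentration, but it cannot account for a three-spot difference that depends on auxin.

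I also wonder whether auxin itself harms the cells or strengthens fluconazole. All strains grow about equally on auxin alone, and adding auxin to fluconazole changes neither the wild-type nor the deletion endpoint, so a general drug interaction doesn't fit. An untagged OsTir1 strain would formally exclude an effect of activated OsTir1 on some other protein. However, that effect would have to be harmless without fluconazole and happen to match the GCN5 deletion with it, which I find much less likely than loss of the protein carrying the degron.

I would record that auxin-induced depletion of Gcn5 reproduces the fluconazole hypersensitivity of the GCN5 deletion at 64 µg/mL, with a shift of about three fivefold dilutions after two days at 30°C and no evident growth defect without the drug. Tagged Gcn5 supports wild-type growth under these conditions when auxin is absent. The plates indicate that depletion is sufficient to give the deletion phenotype, although stating how much protein remains would take an anti-Myc blot.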